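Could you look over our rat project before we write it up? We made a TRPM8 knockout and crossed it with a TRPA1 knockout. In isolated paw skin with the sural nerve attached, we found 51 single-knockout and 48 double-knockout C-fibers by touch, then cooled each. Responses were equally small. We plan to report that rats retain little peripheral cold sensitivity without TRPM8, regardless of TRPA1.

Search again with ice in every genotype, including wild types. Hold the skin at 33–35°C, pass a small cube just above it without contact, and give each briskly firing unit a controlled cooling ramp. Screen at least 100 filaments per knockout, counting the negatives.

Fifty touch-found units can miss a class as common as 6%, even a mechanosensitive one. Overlooking rare, powerful responders would shrink the apparent residual response and could make your lines look identical. Take responder percentages only from the touch sample, and check any apparent loss pharmacologically, since the counts will be small.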